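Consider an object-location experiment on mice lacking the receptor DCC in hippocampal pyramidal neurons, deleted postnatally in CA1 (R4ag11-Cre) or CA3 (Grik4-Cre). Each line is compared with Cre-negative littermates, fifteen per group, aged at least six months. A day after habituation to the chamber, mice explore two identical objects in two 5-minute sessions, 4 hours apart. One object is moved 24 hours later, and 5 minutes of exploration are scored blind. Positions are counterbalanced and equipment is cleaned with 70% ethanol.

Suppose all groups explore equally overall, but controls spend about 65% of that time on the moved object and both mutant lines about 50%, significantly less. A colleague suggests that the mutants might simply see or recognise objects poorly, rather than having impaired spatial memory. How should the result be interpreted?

Your colleague is right that a mouse must perceive the objects and their surroundings to notice a move, so the question is whether these deletions could plausibly prevent that. DCC guides developing axons, including those in the visual pathway, which would make vision a serious concern in a germline mutant. Here, deletion is postnatal and concentrated in hippocampal pyramidal neurons, after the main visual projections have formed. Detecting a displaced object at close range needs only coarse vision, helped by the whiskers, so a fall to chance would require a substantial sensory defect in both lines. Littermate controls account for background retinal problems and age, and equal exploration argues against gross sensory, motor or motivational impairment, although it does not measure acuity.

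Poor object recognition is somewhat more plausible, since the hippocampus can contribute to it at long delays. However, recognising an object's identity depends heavily on perirhinal cortex, while remembering its location is particularly sensitive to hippocampal disruption. Your objects are also identical and equally familiar, so only position distinguishes them. To explain the result, both drivers would have to disrupt object processing enough that the mice no longer registered the arrangement, while still investigating normally. That is much less likely than a deficit in the hippocampal function that this task probes.

I would interpret the result as impaired 24-hour object-location memory, indicating that DCC is needed in both CA1 and CA3 pyramidal neurons for normal performance. It does not distinguish encoding from consolidation or retrieval, or establish that other kinds of memory are spared. A novel object test at the same delay would be useful if you want to claim that the deficit is exclusively spatial, but the present conclusion is reasonable without it.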